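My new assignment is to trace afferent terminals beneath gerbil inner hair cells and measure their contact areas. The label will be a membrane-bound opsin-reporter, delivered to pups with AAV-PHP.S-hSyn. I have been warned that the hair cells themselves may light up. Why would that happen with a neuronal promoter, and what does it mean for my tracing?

I cannot give a cause, because none has been established. Too much vector is one candidate. Another is that this capsid gets into hair cells readily at any dose worth using. What I can rely on is the effect itself: one such construct, and possibly others, labels most inner hair cells in neonatally injected gerbil ears. Waiting until adulthood is no escape, since they are labelled then too.

A glowing hair cell membrane pressed against a bouton could easily end up inside my terminal outline. So I need counts before tracings. I will stain reporter, calretinin and parvalbumin in about three injected ears and one from an untreated animal, then tally all inner hair cells and those above the non-neural background mean plus two standard deviations.

If the neurons are bright and the row is whole and dark, I can trace. If the row is labelled, I will record both cell types and test a tenth of the dose. Unless that leaves hair cells unlabelled and terminals still traceable, I will switch capsid or cassette.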